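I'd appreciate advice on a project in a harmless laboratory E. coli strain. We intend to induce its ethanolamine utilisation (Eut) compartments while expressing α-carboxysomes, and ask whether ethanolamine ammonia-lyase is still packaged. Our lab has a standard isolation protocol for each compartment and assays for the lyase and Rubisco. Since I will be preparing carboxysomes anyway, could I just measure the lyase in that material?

Measure it there, but also make an Eut preparation, because a blank in the carboxysome material would not tell you that packaging had failed.

The warning comes from Salmonella LT2 making α-carboxysomes alongside propanediol utilisation compartments. In that system, each compartment's purification brings back its own enzyme activity, with the other undetectable. Nothing looks amiss, as the particles are alike in size and both preparations contain carboxysome shell proteins. You have a different host and compartment pair, for which such selectivity isn't established, so let your own assays show whether it applies.

Grow one culture making both compartments and share the unlysed cells between your two protocols. Carry out each exactly as written, including its own lysis step. Determine the protein concentration of both products, then use equal amounts to assay the lyase and Rubisco in each.

If lyase activity lies mostly in the Eut product, the carboxysome protocol is under-reporting it. Read Rubisco the same way in the opposite direction. Grow enough cells for two isolations, and answer your packaging question from the pair.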